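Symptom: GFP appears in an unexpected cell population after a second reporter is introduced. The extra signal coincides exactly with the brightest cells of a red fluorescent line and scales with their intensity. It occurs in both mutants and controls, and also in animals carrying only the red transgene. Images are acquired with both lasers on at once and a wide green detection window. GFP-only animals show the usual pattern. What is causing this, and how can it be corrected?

The extra signal is almost certainly coming from the red fluorescent protein and being collected in the green channel. Its presence in red-only animals rules out real GFP expression, and its scaling with red intensity is typical of bleed-through. With both lasers on, the red protein is strongly excited, and a wide green window catches the short-wavelength edge of its emission.

Switch to sequential acquisition, with only the 488 nm laser on for green and only the 561 nm laser on for red. Narrow the green window to about 500 to 530 nm and collect red from roughly 580 nm upwards. Make both changes, because 488 nm light also excites proteins such as tdTomato and DsRed. Switching between lines keeps the channels aligned in live samples, while switching between frames is fine for fixed tissue.

To check, image a red-only animal with your current settings, then turn off the 561 nm laser and narrow the window in turn. The false green should fall to background. If it persists with 488 nm alone and a narrow window, the likely cause is real green emission from the red protein, since DsRed and some derivatives form a green-emitting chromophore species. Sequential scanning cannot remove that. Use spectral unmixing with single-colour references, or fix and detect GFP with an antibody and a far-red secondary. For long-term live work, an mCherry line usually separates more cleanly.

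Existing images may be recoverable if neither channel is saturated. In red-only animals imaged at identical settings, subtract background and measure the ratio of green to red signal. Subtract that fraction of the red image from the green in your experimental files, and check that the same correction leaves red-only samples blank. Reimage for any claim of weak co-expression.

In future sessions, include both single-colour controls and set up on the brightest red specimen, since that is where any remaining crosstalk will show first.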